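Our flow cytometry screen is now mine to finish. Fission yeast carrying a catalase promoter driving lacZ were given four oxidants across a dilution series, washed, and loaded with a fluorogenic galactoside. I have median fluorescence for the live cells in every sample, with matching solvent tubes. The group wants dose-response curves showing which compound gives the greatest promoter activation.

The cytometer still measures enzyme activity. Oxidants can inactivate LacZ or hinder its synthesis even in living, washed cells, so each curve could flatten for reasons unrelated to the promoter. Live gating and solvent tubes cannot expose that.

I will compare compounds by quantitative RT-PCR, splitting at least three independent cultures between RNA and cytometry. I need lacZ, native catalase mRNA, a verified stable reference and controls lacking reverse transcriptase. With near-perfect efficiency, fold induction is 2^(ΔCt solvent − ΔCt treated), where ΔCt is target Ct minus reference Ct.

I have little evidence about which doses spare LacZ, so each gets two tests. I will incubate reductant-free extract from untreated reporter cells with oxidant or solvent for the screen's exposure time, including oxidant-only blanks. I will also run a constitutive lacZ strain through the whole protocol, comparing fluorescence with its lacZ mRNA.

A fluorescence point is usable only if neither test shows a loss exceeding replicate scatter. I will report both readouts and let mRNA settle disagreements, without rescaling fluorescence by extract losses.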